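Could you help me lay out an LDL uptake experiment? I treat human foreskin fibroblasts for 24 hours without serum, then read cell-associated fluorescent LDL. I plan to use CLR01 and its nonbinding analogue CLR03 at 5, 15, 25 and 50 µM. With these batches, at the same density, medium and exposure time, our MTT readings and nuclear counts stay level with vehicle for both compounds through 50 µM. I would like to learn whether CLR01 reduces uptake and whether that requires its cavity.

Your fully matched design is appropriate. Matching becomes misleading when the control injures cells at doses where the active compound does not. CLR03 can do that in serum-free fibroblasts, in which case it needs a lower ceiling of its own. You have already measured both metabolism and cell number with your batches under your exact conditions, and both compounds are tolerated throughout. Keep all four pairs.

1. Seed the cells at your established density, and keep the medium, batches and 24-hour exposure as described.
2. Prepare both compounds at 5, 15, 25 and 50 µM, with the same final amount of solvent in every well, including vehicle wells.
3. Assign at least three wells to each condition, and spread them across the plate so that position is not confused with treatment.
4. Include cells without labeled LDL to measure background. Also read labeled LDL with each compound in cell-free wells to check for direct effects on fluorescence.
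5. Give all assay wells the same LDL incubation and washes, and read them at one gain setting. Count nuclei as a routine check on seeding and washing.
6. Subtract background, then divide each reading by the mean corrected vehicle signal on that plate. Percent inhibition is 100 times one minus this fraction.
7. Repeat on at least three separate days. Compare CLR01 with CLR03 at each concentration, treating days as the independent replicates, and report the differences with confidence intervals.

If uptake falls with increasing CLR01 while CLR03 stays near vehicle, you have support for cavity dependence, including at 50 µM. If both lower uptake equally with cell numbers intact, the effect probably comes from a feature they share. You would need a fresh viability titration only after changing the cells, culture conditions, exposure time or compound batch.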